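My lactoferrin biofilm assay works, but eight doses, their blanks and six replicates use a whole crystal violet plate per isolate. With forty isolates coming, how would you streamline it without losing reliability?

I'd cut to four doses in triplicate and repeat on three separate days, since independent cultures add more reliability than extra wells.

1. Choose doses from your existing curves: one with little effect, two around the midpoint and one near the maximum. With an untreated control, that makes 15 wells per isolate.
2. Fit four isolates and one reference strain on each plate. That uses 75 wells, leaving room for 15 shared sterile wells, three for each condition. Forty isolates then take ten plates per run.
3. Prepare each dose in bulk at double strength from one lactoferrin lot, as iron saturation affects activity. Dispense 100 µL by multichannel and add 100 µL of standardised inoculum, keeping your current final concentrations.
4. Read OD600 before washing to help distinguish growth inhibition from biofilm effects.
5. Blank every dose against sterile medium with buffer, and report lactoferrin-only wells separately. Protein can stain more without bacteria, so subtracting it can create false inhibition in thin films. Lactoferrin may not do this, but if those wells stain appreciably, confirm key results by counting attached cells.
6. Normalise each isolate to its own untreated wells, change positions between days, and repeat plates whose reference falls outside its usual range.

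Before starting, reanalyse your old data using only those doses, three replicates and the common blank to check that the conclusions hold. If edge evaporation is a problem, use the inner 60 wells for two isolates, the reference and sterile wells.

If you need an IC50 for every isolate, keep all eight doses in duplicate. Otherwise, save full curves for the unusual responders.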